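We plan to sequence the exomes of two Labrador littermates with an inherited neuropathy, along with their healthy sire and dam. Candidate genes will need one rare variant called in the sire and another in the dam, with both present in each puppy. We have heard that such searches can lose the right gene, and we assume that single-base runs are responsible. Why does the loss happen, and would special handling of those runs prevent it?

The gene is lost when the pipeline omits an allele that a parent carries, so the pair fails the inheritance rule despite correct calls in both puppies. A neighboring single-base run could be responsible, but so could thin parental coverage, and special handling of runs would not cover both. We will therefore use a search that works regardless of cause. We will select genes with at least two rare heterozygous variants shared by the littermates, then assign origin. Variants listed in neither sire nor dam will stay in while we inspect both parents' reads.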